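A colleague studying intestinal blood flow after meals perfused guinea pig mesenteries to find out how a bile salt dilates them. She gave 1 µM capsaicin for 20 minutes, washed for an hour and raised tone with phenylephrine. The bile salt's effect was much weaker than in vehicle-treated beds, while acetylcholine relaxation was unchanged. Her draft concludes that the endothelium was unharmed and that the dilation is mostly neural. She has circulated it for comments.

The hour between capsaicin and testing stands out. In rat mesentery, that is long enough for calcitonin gene-related peptide (CGRP), released by capsaicin, to all but abolish stimulated endothelial nitric oxide (NO) production. Acetylcholine goes on working through substitute prostanoids and hyperpolarization. Her control would thus look the same if the bile salt had merely lost its NO pathway. Waiting longer is unreliable, as NO synthase levels decline by three hours.

This has been shown only in one laboratory's male rats, so she should check guinea pigs as follows, always with time-matched vehicle beds.

First, and most importantly, she should make acetylcholine depend on NO. That means perfusing 10 µM indomethacin for 15 minutes and continuing it, contracting with 70 mM KCl exchanged for equimolar sodium, and giving 100 nM acetylcholine for one minute. Omitting indomethacin would leave the deficit hidden. She should test before capsaicin and after the wash, in separate beds because potassium excites nerves.

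Second, she should supply NO with 300 nM SNAP for two minutes. If this works while the acetylcholine response shrinks, the treatment has impaired the endothelium. That is a finding to report, and no reason to discard beds.

Third, she should give the bile salt on phenylephrine tone with and without 100 µM nitro-L-arginine, allowing at least 45 minutes. Indomethacin stays in, because prolonged NO synthase blockade also brings in prostanoids.

Fourth, under both inhibitors at comparable tone, she should subtract the capsaicin group's percentage relaxation from the vehicle group's. A remaining gap supports nerves. If it closes, NO loss may be responsible, though nerves and NO could work in sequence.

Fifth, she should try 300 nM CGRP(8–37) without capsaicin. Another option is testing seven days after 10% phenol denervation of the superior mesenteric artery, against shams, confirming lost capsaicin dilation and retained CGRP dilation. Phenol damages sympathetic nerves too.

Her present data justify only "capsaicin-sensitive," with both nerves and endothelial NO left open.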